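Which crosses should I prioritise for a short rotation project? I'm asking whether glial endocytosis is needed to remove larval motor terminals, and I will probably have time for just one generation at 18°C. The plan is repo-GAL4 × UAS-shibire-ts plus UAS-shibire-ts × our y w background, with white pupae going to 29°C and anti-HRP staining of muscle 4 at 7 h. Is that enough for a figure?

Set up repo-GAL4 × y w on the same day as the other two, and make its offspring your main comparison. With your protocol, the driver on its own leaves at least half of the terminals undismantled. The UAS-only animals come out nearly normal, so your two-bar figure could look impressive while mostly showing arrest that needs no shibire. The reason for the driver's effect is still unknown, but you don't need to know it to control for it.

Keep all three crosses in the same incubator, shift them identically, and have a labmate code the slides. Score several pupae per genotype and inspect the controls first. A clearly higher driver-only score confirms the problem in your hands. If both controls are high, check your staging and scoring before going further.

Should the shibire group hit 100%, say that glia may contribute and that the ceiling prevents you from saying how much. Put all three genotypes in the figure, and quote the increase over repo-GAL4/+ as the shibire effect.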